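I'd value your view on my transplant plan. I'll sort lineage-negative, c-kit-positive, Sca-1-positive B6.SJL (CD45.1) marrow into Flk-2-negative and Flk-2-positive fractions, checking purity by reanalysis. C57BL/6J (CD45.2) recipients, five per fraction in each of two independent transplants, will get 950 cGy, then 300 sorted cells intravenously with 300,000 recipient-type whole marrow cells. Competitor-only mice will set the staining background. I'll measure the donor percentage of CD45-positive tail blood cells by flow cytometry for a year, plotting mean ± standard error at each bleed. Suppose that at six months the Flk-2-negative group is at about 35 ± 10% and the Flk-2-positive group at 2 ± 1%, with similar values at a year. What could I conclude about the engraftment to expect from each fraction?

Let's follow a sorted cell. It sits cold through staining, passes through the nozzle, waits in a tube, and then has to reach the marrow from the blood. Some cells will be lost, but both fractions make the same trip, and stem cells tolerate a few cold hours well. Handling would have to harm one fraction far more than the other to explain 35% against 2%, which is unlikely.

Once it arrives, only a small minority of even the Flk-2-negative cells will found lasting clones. Those clones differ greatly in output and compete with a similarly small number from the support marrow, so each mouse gets its own draw. If we pool ten recipients, a standard error of 10 points means a standard deviation of about 32, almost as large as the mean. We could have some mice near zero and others at 70–80%, with few near 35%. Likewise, 2 ± 1% implies a standard deviation of about 3, which could be one or two engrafted mice among negatives.

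Now let's ask what we are counting months later. A Flk-2-positive progenitor can produce a wave of lymphocytes and disappear, while those descendants circulate for a year. That could easily supply the whole 2%, although it is a poor explanation for a sustained 35%. Total CD45 staining cannot separate such survivors from continuing production.

So we can conclude that durable repopulating activity is strongly enriched in the Flk-2-negative fraction, but we cannot expect a typical recipient to reach 35%, or read 2% as consistent low-level stem cell engraftment. Expect widely variable, often substantial engraftment from Flk-2-negative cells, and little or none in most Flk-2-positive recipients. We should plot each mouse over time, add myeloid, B and T cell markers, and report how many sustain multilineage output above background, especially in short-lived granulocytes.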